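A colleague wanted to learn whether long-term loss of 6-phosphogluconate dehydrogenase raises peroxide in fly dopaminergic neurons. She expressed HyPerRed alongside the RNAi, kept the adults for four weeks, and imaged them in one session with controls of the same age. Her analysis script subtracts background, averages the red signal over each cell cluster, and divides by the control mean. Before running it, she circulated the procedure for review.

First show that HyPerRed still responds in both genotypes at four weeks. Permeabilize sibling brains and apply 600 µM peroxide, then 10 mM pyruvate, adjusting these larval conditions as needed. Limited evidence suggests that prolonged redox disruption extinguishes sensors more than ageing does, so your script could score stressed neurons as low in peroxide. Compare the groups only if both are visible and responsive, and tally dark brains as unmeasurable. Assess late damage independently by staining for 4-hydroxynonenal, normalized to N-cadherin.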